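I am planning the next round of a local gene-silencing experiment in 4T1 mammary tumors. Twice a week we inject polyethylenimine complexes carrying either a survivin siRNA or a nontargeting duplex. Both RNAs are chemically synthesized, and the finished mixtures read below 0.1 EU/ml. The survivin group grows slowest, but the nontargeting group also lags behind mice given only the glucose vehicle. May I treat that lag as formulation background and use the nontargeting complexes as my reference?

You may, and your current purification can stay as it is. An active control calls for further cleanup when the nucleic acid is plasmid isolated from bacteria. In that setting, a low endotoxin reading can conceal other bacterial stimulants, and Triton X-114 phase separation can strip out much of the activity. Your duplexes were built chemically and have never been inside a bacterium, so there is no co-purified bacterial material to remove.

Polyethylenimine complexes can themselves cause local toxicity and inflammation, and some siRNAs trigger innate RNA sensors. The standard controls cover these possibilities.

1. Keep the vehicle, nontargeting, and survivin groups. Match the complexes for RNA dose, chemical modifications, polymer ratio, and injection schedule.
2. Make the growth curves for survivin versus nontargeting complexes your primary comparison.
3. Report nontargeting complexes versus vehicle separately as background.
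4. Confirm survivin knockdown in tumor tissue, and repeat with a second, independent survivin duplex.

If both targeting duplexes lower survivin and outperform the nontargeting complexes, you have good grounds to credit the additional delay to silencing.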